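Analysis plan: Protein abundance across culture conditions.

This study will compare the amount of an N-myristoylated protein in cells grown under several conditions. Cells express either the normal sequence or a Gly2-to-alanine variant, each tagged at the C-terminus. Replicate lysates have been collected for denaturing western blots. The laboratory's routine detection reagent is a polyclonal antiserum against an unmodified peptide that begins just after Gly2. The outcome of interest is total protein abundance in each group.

The primary measurement will be tag signal normalized to lane loading. We will not assume that the antiserum measures total abundance, because the myristoylated form may give a much weaker band or none. Denaturation, polyclonality and exclusion of Gly2 from the immunogen do not ensure equal recognition. Since this concern rests on sparse evidence, we will assess our own serum.

Modified and unmodified standards will be verified by their 210 Da difference in intact mass, serially diluted, and probed with both antibodies. Any nearby palmitoylation sites will be examined through cysteine mutants, with and without the Gly2 substitution.

Within the linear range, each serum-to-tag ratio will be divided by that of the unmodified standard, yielding R for samples and r for the fully myristoylated standard. The serum will be accepted for total abundance only if r is near one. If r is near zero, we will instead report the unmodified fraction, (R − r)/(1 − r), as an exploratory outcome after checking defined mixtures. Lanes negative with both antibodies will support no conclusion about myristoylation.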